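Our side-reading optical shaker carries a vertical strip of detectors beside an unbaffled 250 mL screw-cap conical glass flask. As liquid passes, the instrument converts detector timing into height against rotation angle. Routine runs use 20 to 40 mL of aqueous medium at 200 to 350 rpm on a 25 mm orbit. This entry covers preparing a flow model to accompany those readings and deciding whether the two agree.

1. **Draw a wall with no break in slope.** Measure the largest inner radius R, corner radius r and cone angle α from vertical. Sweep the corner through 90° + α and attach the cone at height r(1 + sin α), radius R − r(1 − cos α). This step matters most. Ending at 90° misplaces the wall by less than a millimetre, but the resulting edge can cost up to around 15 mm of crest and tail height. A volume check will not reveal the problem.

2. **Set up the moving liquid.** Use volume of fluid with a rotating horizontal acceleration of (2πn)²d₀/2, where n is revolutions per second and d₀ is orbit diameter. Choose k-ω SST and 140 µm wall cells, since a laminar model can substantially underpredict power.

3. **Separate bulk from film.** Extract the height at liquid fraction 0.5 versus angle from the centrifugal force, at offsets of about 0.05 to 1 mm. Film gives an almost constant height, so keep the outline that stabilises farther in.

4. **Assess arrival, crest and tail separately.** Correct overall position can hide a wrong shape. Crests up to 3 mm low are normal, and viscous liquid may arrive about 15° late in the model. The tail blends into film and is least certain, but if it sags and has a shoulder level with the junction, return to step 1. Wetting adjustments have little leverage, and agreement with an inviscid model of the same wall cannot clear the geometry.

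5. **Check power as an independent test.** Compare total viscous and turbulent dissipation with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), where Re = ρnd²/η. Use SI units for density ρ, viscosity η, fill volume V and d = 2R.

6. **Record the limits.** Evidence for the size of the junction error is narrow, so run both shapes if you need its value. The procedure is unvalidated for baffles, non-wetting walls, shear-thinning media and out-of-phase motion.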